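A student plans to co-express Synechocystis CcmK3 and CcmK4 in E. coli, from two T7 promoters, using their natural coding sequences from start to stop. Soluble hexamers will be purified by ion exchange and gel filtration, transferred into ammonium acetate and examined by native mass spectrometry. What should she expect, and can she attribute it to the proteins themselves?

Recombinant proteins often carry handles that change their behaviour. In Toxoplasma, a fluorescent degradation tag on a kinase can impair gliding before degradation begins, probably through bulk.

Such interference requires an attachment. With these paralogs, C-terminally tagged CcmK4 appears to be proteolysed and same-end tags weaken the association signal, so pull-downs use N-terminal His on CcmK4 and C-terminal FLAG on CcmK3.

Her proteins have nothing attached, so she can proceed and interpret the spectra directly. She should expect CcmK4 hexamers and probably mixed ones containing one or two CcmK3 subunits. Isolating a mixed species in the spectrometer and dissociating it should then release both monomers.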